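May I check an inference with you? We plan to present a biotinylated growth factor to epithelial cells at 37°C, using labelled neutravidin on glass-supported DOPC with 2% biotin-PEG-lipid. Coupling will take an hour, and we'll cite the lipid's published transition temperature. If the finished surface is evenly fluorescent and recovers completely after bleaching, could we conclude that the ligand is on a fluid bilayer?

You are borrowing a property of the naked lipid for a protein-covered surface, so I would ask how far the covering would have to move the transition to matter. Modest shifts change the phase only when the working temperature is nearby.

That is the position for 70:30 DMPC/DPPC at 37°C, where neutravidin apparently induces gel nanodomains that escape both of your optical tests. But that mixture has only about six degrees in hand. DOPC melts at roughly −17°C, more than fifty degrees below your experiment, which makes protein-induced gel very unlikely.

Your conclusion would therefore be sound. Cite the transition temperature, report the mobile fraction and diffusion coefficient from your recovery curves, and go ahead with the cells.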